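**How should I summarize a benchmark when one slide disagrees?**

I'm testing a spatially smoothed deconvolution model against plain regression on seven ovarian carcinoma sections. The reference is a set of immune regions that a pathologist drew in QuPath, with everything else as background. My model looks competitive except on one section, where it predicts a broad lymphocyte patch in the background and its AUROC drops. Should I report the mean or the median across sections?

Before choosing either, find out what is in that patch. An annotator can pass over an entire infiltrate, in which case your model is being punished for a correct answer.

On all seven sections, collect background spots whose estimate exceeds that section's Q3 + 1.5 × IQR. Do this for both models and merge the lists. Mix in the same number of random other spots, along with spots from the drawn regions. Ask a different pathologist to rate shuffled, spot-sized crops from 1 (low infiltration) to 3 (high), with their origins and scores hidden.

Use a one-sided rank-sum test of candidates against random spots. Candidates that rate higher and look like the drawn regions point to missing annotation. If they look like the random spots, the predictions are probably wrong.

Decide beforehand which rating means positive. Then report performance with labels untouched, with only reviewed spots corrected, and with disputed spots dropped. If the order flips, call it unresolved. If nobody can review, flag the section and show the exclusion result, but don't relabel on your model's word.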